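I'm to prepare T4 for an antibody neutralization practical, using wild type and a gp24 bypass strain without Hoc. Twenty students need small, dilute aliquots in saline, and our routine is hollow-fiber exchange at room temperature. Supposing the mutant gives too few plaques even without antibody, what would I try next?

I'd be pumping a stripped-down particle, and trusting a verdict of "dispensable" reached without pumping. Contributions get overlooked when their partner stress is missing. In HeLa cells, endosomal RNA sensing scarcely kills until another sensor shuts down translation.

Hoc may similarly matter only when altered heads meet flow. That mechanism is unproven, but strains lacking both gp24 and Hoc can lose infectivity in hollow fibers. I might blame poor growth for damage I'd done myself.

I'd pass fresh lysate through Sepharose 4B by gravity, take the void peak in saline, keep it cool and retiter before class. Dilution suits us anyway. The pump would have to earn its place back in a pilot against wild type, judged on total plaque-forming units recovered.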